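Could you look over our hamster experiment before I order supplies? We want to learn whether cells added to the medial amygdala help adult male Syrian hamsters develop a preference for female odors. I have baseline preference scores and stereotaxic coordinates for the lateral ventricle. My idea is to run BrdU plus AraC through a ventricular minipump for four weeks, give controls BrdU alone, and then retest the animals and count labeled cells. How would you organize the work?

Start by establishing that you can suppress those cells. In rats, ventricular BrdU and AraC act mainly on periventricular progenitors and appear to miss the medial amygdala. Your design could therefore yield nearly blank control sections and unchanged preferences even if new cells matter. The rat evidence is only qualitative, and hamsters need their own test.

1. Run a pilot with only AraC or vehicle in the pumps.
2. Give every hamster intraperitoneal BrdU daily throughout infusion. Rat practice suggests 50–200 mg/kg, but find the lowest well-tolerated dose that labels reliably in your animals. The counts will be relative.
3. Count the medial amygdala and, as a positive control, the anteroventral periventricular nucleus.
4. Express suppression in each as 1 − (mean AraC count ÷ mean vehicle count).

Begin behavioral work if both regions are suppressed. If neither is, revisit the pumps and dose. Suppression beside the ventricle alone means that the pump works but probably misses the amygdala's progenitors. In that case, try local infusion and validate it before testing odor preference.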